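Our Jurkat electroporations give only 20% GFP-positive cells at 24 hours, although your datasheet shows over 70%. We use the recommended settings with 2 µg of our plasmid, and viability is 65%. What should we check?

The likeliest cause is the plasmid, since datasheet figures usually come from a small, bright control vector. Run 2 µg of the control GFP plasmid beside yours on the same cells, with a pulse-only sample. If the control approaches 70%, concentrate on the first two items below. If it is also low, go to the last two.

1. Check the construct. Large plasmids enter less efficiently, and IRES or fusion GFPs can be dim. Even a close relative of the control's GFP can score fewer positives, because dim cells merge into the negative peak. Try 2, 4 and 6 µg, and read at 48 hours too. The reporter's share of the gap is hard to predict, so before blaming your vector, put your insert into the control backbone and compare equimolar amounts. If those two match and both trail the control, the insert is responsible.
2. Check the prep. Endotoxin and salt reduce both expression and survival, so suspect them if pulse-only viability is much better. Use endotoxin-free DNA at 1 µg/µL or more, within 10% of the reaction volume.
3. Check the culture. Use low-passage, mycoplasma-free cells above 90% viability, split a day or two earlier and harvested below one million per mL.
4. Check the handling. Match the protocol's cell number, spin gently, remove all medium, and avoid bubbles. Keep time in buffer under 15 minutes and recover in warm medium.

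Gate on live single cells with a viability dye, because including dead cells lowers the percentage. If the control works but your construct stays low, sort the positives, or switch to mRNA for brief expression or lentivirus for stable expression.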